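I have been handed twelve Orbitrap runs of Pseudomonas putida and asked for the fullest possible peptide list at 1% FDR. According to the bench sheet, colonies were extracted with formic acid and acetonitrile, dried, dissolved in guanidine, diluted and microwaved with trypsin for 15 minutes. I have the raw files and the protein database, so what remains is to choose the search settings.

A digest that brief may leave most peptides heavily miscleaved. Allowing two missed cleavages would hide this from me, since the excluded sequences never get scored. I'll first plot every fragmented precursor's mass, identified or not, as M = z × (m/z − 1.0073). If many exceed 3,000 Da, I'll allow five missed cleavages and about 6,000 Da, widening length and charge to match. I expect two to three times as many peptides, though the evidence is narrow. To check, I'll sweep from two upward at 1% FDR and keep the smallest limit near the plateau.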